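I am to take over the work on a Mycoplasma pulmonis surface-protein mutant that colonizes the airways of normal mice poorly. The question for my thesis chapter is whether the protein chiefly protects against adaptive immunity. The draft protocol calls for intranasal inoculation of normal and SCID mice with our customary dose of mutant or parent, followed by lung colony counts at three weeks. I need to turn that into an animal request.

The usual approach is to give everyone one dose and treat equal counts in SCID mice as proof of immune protection. Its flaw is that a dose suited to normal mice can hide a colonization defect in immunodeficient ones. The precedent is Borrelia burgdorferi without DbpA and DbpB, which appears to match its parent in SCID mice near 10^4 organisms and lose ground near 10^3. The evidence is informal, and carrying it over to an airway mycoplasma is an extrapolation. I'll borrow the tenfold step and use our own doses.

First, and above all, I need small SCID groups given parent or mutant at the customary dose and at one tenth of it, with lung counts at our normal endpoint. A useful dose gives dependable parental infection and a clearly smaller mutant count.

Second, I want to know when the mutant falters. In normal mice I'll take airway counts early, starting with day 3, and keep other animals for late antibodies against a shared antigen. Early recovery of the parent and a later antibody response to it will tell me the schedule suits this organism. An early mutant shortfall with no antibodies would be consistent with never gaining a foothold, while leaving room for later immune effects.

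Third, measuring the immune share requires both kinds of mouse at the same doses and a test of the strain-by-host interaction. If I reduced the inoculum for SCID mice alone, I couldn't tell host effects from dose effects. That design is larger, and its resolving power here is unproven.

The request will therefore start with the pilot. I'll retain the customary dose if both doses show a gap and adopt the lower one if it alone does. If neither does, I'll work down toward the parent's infectious threshold before writing that the protein mainly counters adaptive immunity.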